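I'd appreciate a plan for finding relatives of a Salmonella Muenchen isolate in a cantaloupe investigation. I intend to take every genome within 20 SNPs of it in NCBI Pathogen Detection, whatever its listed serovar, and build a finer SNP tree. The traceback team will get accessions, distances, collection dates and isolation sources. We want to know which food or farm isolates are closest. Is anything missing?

Your approach is suitable as it stands. The concern with public Muenchen records arises when the name is used to choose genomes or to grade a typing tool. Around one in twenty stored Muenchen calls comes back differently, most commonly as Valdosta, when SeqSero2 is rerun on the assembly, so that kind of work should begin with retyping.

You are choosing by SNP distance regardless of serovar, and the team will interpret distances, dates and sources. A close relative will be included under any name, and a distant genome will be left out under any name. Retyping would change neither your list nor its interpretation.

Download the neighbours' reads and note the search date, as the database keeps growing. Apply your normal coverage and contamination checks. Map to a closely related reference, mask repetitive and recombinant regions, and calculate the pairwise distances and tree. Then add the dates and sources, and read the closest matches alongside the exposure information. Go ahead with the 20-SNP search and send the team the ranked list.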